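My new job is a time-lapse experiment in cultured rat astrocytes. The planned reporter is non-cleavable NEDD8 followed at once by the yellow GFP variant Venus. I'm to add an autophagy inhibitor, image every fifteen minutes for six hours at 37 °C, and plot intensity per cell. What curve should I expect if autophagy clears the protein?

Before sketching anything, I should remember that the camera counts only molecules with working chromophores, and this fluorophore has another domain pressed against its start. Fusions like that can be abundant and still faint, probably because the partner hampers folding or maturation. Saving faint molecules from destruction adds very little light.

With NEDD8 directly before EGFP, mammalian cells make a nearly dark protein, and blocking autophagy can raise its level with no rise in fluorescence. I don't know that Venus behaves likewise, but it is a close relative, and using a microscope won't help. So I might get a flat line even if autophagy matters, and wrongly rule it out.

I'll ask for an eight-residue spacer, ideally two versions, since that can make the EGFP fusion fluoresce while it still turns over quickly. Then I'll treat astrocytes with 10 µM MLN7243 for two to three hours to block ubiquitin E1, image them, and blot matched wells. Intensity gained per unit of band gained should be near that of a destabilized Venus known to fluoresce. If it's severalfold lower, I'll redesign. Even if it passes, I'll check any flat autophagy curve by blot.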